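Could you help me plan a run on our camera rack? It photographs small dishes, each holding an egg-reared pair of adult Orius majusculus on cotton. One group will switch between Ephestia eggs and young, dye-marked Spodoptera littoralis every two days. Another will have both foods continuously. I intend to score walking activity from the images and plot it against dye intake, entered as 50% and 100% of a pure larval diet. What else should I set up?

Use the camera to count larvae as well, because those intake values will be far too high. Compared with bugs on larvae alone, expect about a third as much removal per prey period under alternation, and about a tenth when eggs are always present.

Add larvae-only dishes as your maximum-exposure case, plus dishes without bugs. Stock all with the same surplus, and photograph the start and end of each prey period for two or three cycles. Check by hand for larvae hidden under leaves. Once larvae-only losses clearly exceed background, subtract the background, divide by living bugs, and express each schedule as a ratio to larvae-only removal.

Multiply each ratio by the share of time larvae are present. Starting values are 0.3 × 0.5 = 15% and 0.1 × 1 = 10%. This is an unproven guide to dye intake, since disappearance doesn't demonstrate ingestion.

Reserve some positions for eggs alternating with no prey, half starting on each phase, to see whether larvae contribute anything. Then plot activity against your count-based estimates.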